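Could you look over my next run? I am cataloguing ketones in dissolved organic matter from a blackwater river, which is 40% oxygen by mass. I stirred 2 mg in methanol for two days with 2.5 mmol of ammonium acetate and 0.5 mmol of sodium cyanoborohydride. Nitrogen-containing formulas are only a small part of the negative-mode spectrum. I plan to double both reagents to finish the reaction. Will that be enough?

Try less first. Your sample holds 2 × 0.40 / 16 = 0.05 mmol of oxygen, so you already used 50/10 ammonium/hydride equivalents. Labeling can peak near 10/2 and fall by roughly half at your dose, mimicking a reagent shortage. Run 0.5 mmol of acetate with 0.1 mmol of cyanoborohydride, alongside fivefold lower and higher doses and reagent-free controls. This decline is unexplained and its generality is untested, so choose the dose where your nitrogen-containing signal and extracted nitrogen are both highest. If conversion remains inadequate, stir for a week, although you will recover less carbon.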